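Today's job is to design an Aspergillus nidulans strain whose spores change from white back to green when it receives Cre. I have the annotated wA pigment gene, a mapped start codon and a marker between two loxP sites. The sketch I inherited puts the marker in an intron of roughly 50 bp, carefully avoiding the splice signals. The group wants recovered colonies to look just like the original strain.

What matters is the allele left after excision. A 34 bp loxP scar in so small an intron could leave the spores pale despite intact splice signals. I will instead insert about 7 bp upstream of the start codon, deleting nothing and adding no new start codon. The cassette should still block colour there, while its scar can be nearly harmless. Support is limited and other labs' findings vary, so I will compare colour onset and depth in several PCR-confirmed excisants against wild type before trusting the strain.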